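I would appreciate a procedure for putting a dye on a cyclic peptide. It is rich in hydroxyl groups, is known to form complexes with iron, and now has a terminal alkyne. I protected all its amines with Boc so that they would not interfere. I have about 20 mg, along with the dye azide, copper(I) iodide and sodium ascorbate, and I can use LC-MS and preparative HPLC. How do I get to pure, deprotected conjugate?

You need one more reagent, a copper ligand such as 2,2′-bipyridine. Affinity for iron warns that your peptide could also bind copper. Even fully Boc-protected peptides of this sort can give no conjugate under ligand-free conditions, probably because the remaining hydroxyl and amide groups capture the small amount of metal.

That explanation has not been established, and the ligand might instead protect copper(I) or accelerate the reaction. Findings are also few and mixed, so run a small pilot of the following beside a ligand-free control.

First, make an approximately 8 mM solution of the peptide in DMF, add two equivalents of dye azide, and place it under argon.

Second, mix the copper(I) iodide with bipyridine before it meets the peptide. I would guess 0.2 equivalents apiece to begin with. Add that mixture along with 0.4 equivalents of sodium ascorbate.

Third, stir at room temperature and analyze a sample at two hours. Raise the temperature to 60°C if much alkyne remains.

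Fourth, establish that you have product. Add the neutral masses of the two reactants to get M, then search near m/z M + 1 and (M + 2)/2. The new peak should absorb at the dye's wavelength, and the alkyne should be disappearing.

Fifth, investigate any stall instead of leaving it overnight. Set up your azide with a simple alkyne in two vials, adding peptide to one. If neither reacts, suspect oxygen or the reagents. If the peptide alone makes the difference, suspect catalyst capture and screen a higher copper-ligand loading, THPTA or TBTA.

Finally, scale up the working conditions and isolate the conjugate on C18, using a 10–90% gradient of acetonitrile in water with 0.1% TFA. After checking that your dye tolerates acid, remove Boc with one part concentrated hydrochloric acid to three parts isopropanol for two hours at room temperature. Repeat the chromatography and confirm the deprotected mass.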